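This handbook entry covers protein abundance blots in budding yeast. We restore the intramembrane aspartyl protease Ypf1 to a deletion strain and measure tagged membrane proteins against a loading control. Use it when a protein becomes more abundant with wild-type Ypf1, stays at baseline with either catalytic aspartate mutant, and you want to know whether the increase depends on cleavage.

1. Add a PAL-motif mutant, which can stop cleavage while keeping both aspartates. Those aspartates may also hold and protect an uncut partner, so replacing either can remove two functions.
2. Confirm normal expression, normal localization and no cleavage of a known substrate, because leftover activity would mislead you.
3. Measure abundance and co-immunoprecipitation for every construct. An increase without cleavage shows that proteolysis is unnecessary. If all inactive mutants lose the increase, preserved binding favors proteolysis, while lost binding settles nothing.

Precedent is limited to one protein pair, so check yours directly.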